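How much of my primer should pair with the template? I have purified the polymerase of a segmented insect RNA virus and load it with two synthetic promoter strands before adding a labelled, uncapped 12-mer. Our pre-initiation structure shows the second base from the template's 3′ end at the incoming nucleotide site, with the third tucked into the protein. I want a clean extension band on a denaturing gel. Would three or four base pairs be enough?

Choosing three or four pairs for stability could make a healthy enzyme look dead. Start with two, so the primer ends opposite the base in the incoming nucleotide (+1) site. Your third base appears unavailable for pairing. A primer reaching for it may extend weakly in a partial mix, then fail when the NTP matching the +1 base arrives, probably because that NTP outcompetes it.

Order two-match and three-match versions, otherwise alike. Run each without that NTP, provided your template still allows extension, then with it, then with all four. If a band disappears where it should lengthen, shorten the overlap.

Include a no-primer lane with labelled NTP, but a blank there does not exclude competition, since a nucleotide can bind without starting a chain. Check enzyme activity with a dinucleotide complementary to the first two template bases. Confirm the register by withholding an NTP: a 12-mer with two matches, stalled after position 8, should give 12 + 8 − 2 = 18 nucleotides.

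The evidence is qualitative and comes from one enzyme, so let your own comparison decide.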